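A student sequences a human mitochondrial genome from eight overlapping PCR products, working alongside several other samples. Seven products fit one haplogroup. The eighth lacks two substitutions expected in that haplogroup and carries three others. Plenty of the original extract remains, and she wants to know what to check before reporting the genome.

**Why is the usual check, repeating the eighth product, insufficient?** It leaves the other seven untested. The odd product is usually the intruder, but it could be the only one from her sample.

**What should she repeat?** She should amplify and sequence the whole eighth fragment, including overlaps, and at least one other containing lineage-distinguishing sites. Both must come from the original extract, because old products preserve swaps.

**How should she act on the results?** If the eighth now matches the reconfirmed majority, she replaces it entirely. If it reproduces and the majority changes, she resequences the genome.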